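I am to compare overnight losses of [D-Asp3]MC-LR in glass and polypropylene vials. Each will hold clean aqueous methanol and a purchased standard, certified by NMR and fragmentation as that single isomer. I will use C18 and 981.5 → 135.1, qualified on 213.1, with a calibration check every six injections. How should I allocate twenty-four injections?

Instrument drift is the obvious worry, but the repeated calibration checks will track it. I also notice that I am assigning a peak using signals common to several relatives, which overcounts a target whenever those relatives overlap it. In extracts rich in MC-LR, isomers lacking an Adda backbone methyl can do just that, passing retention and ion-ratio checks. Such samples call for 539.3 and 375.2, which locate the missing methyl.

But that error needs another isomer in the vial, and mine contain only the verified standard in solvent. I will keep 135.1 and 213.1 and spend the injections on independent vials: six fresh and six overnight for each material. I will randomise their order and compare each overnight mean with its fresh mean.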